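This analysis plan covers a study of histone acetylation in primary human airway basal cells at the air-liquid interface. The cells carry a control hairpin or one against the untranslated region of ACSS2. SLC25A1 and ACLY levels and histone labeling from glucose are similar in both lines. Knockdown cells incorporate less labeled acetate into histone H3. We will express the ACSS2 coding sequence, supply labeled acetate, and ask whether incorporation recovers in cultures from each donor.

Rescue with ACSS2 and acetate becomes unreliable when it is asked to replace lost citrate export or cleavage, and in export-deficient airway cells it can worsen ciliation. Here the depleted enzyme is ACSS2 itself and the citrate route is intact. The add-back restores the original pathway, so a standard complementation analysis applies.

Each hairpin line will receive ACSS2 or empty vector. We will confirm by immunoblot that the rescued line has roughly normal enzyme levels. All groups will receive the same medium, tracer concentration and labeling time.

The primary outcome is the labeled fraction of H3 acetyl groups, corrected for natural isotope abundance. Replicate inserts will be averaged within each donor, and donors will serve as the independent units. The main contrast is the paired difference between ACSS2 and empty vector in knockdown cells, reported with a 95% confidence interval. We will also report how closely rescued cells approach the control line.

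Recovery will be taken as evidence that the labeling defect results from loss of ACSS2.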